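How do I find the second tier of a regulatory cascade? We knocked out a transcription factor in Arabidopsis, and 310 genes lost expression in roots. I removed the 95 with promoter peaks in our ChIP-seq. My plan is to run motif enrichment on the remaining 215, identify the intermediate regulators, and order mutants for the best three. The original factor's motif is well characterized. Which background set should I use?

Use unresponsive, root-expressed promoters matched for length and GC content, but fix your foreground first. Those 215 may include direct targets, so you could spend months seeking intermediates for genes that need none.

ChIP can overlook occupied DNA. Losses reach roughly a third for one yeast complex, concentrated around start sites. That figure may not transfer to plants, so see whether your peaks include targets established by other means.

1. Remove genes with a promoter peak over the motif in any other reliable ChIP dataset. Absence from both datasets still leaves binding possible.
2. Search the remaining promoters for your original factor's motif, including just downstream of the start site.
3. Set matches aside as possibly direct, especially proximal ones in its known pathways. Some will be chance matches.
4. Run enrichment on genes with neither peak nor motif, filtering the background likewise.

Before placing a set-aside gene in the second tier, mutate its motif or, if the motif has adjacent pyrimidines, test occupancy by UV damage footprinting, which requires no antibody or protein crosslinking.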